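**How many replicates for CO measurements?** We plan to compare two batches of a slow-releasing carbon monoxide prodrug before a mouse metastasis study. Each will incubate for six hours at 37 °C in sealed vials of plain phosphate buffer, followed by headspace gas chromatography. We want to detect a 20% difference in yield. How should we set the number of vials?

**Best answer:** One total reading raises the question of what else contributes to it, since a large unchanging contribution can obscure a real difference. A combined plant disease score, for instance, understates resistance when yellowing improves but leaf curling persists.

In mouse organs, endogenous CO probably masks the prodrug's addition, which is why doses are chosen by tumor response and tolerability. That problem needs a background pool, however, and plain buffer has no tissue to make or store CO. Your signal comes from the prodrug.

Use an ordinary power calculation. Estimate the standard deviation from a few vials, then allow about 16 × (SD/difference)² vials per batch, and compare the mean yields directly.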